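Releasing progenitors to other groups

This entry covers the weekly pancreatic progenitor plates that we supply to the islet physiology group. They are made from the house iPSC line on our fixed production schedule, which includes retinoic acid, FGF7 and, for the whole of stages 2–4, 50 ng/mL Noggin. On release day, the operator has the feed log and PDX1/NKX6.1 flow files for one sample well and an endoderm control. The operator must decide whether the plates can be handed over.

Use the ordinary double-positive count. That count can overstate usable progenitors in cultures lacking BMP inhibition, where intestinal CDX2 may appear within the NKX6.1+ population and must be measured there. Our schedule blocks BMP continuously with Noggin, so these plates need no additional stain.

1. Check that the feed log is complete, because the release range applies to plates grown on schedule.
2. Select live single cells, because clumps and dead cells can appear falsely positive.
3. Place both marker gates using the endoderm control, which shows the background in cells that have not become pancreatic.
4. Divide PDX1+/NKX6.1+ events by all live single cells. Release plates that meet the house range, since that range reflects this line and recipe.
5. Record the recipient's final C-peptide/NKX6.1 result, so that gradual drift is noticed.

A new line or a different inhibitor schedule falls outside this entry. Qualify it by endocrine output, because matching progenitor stains can conceal different yields.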